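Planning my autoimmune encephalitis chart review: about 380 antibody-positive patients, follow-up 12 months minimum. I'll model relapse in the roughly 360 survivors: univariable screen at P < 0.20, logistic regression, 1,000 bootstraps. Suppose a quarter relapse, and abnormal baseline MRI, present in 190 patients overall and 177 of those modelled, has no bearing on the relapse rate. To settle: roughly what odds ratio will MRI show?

Restricting the model to survivors could create an association if MRI status and the tendency to relapse both affect survival. Here 13 of the 190 patients with abnormal MRI are lost, against about 7 of the other 190, leaving groups of 177 and 183. Mortality differs, but more than 93% of each group remains.

Two extreme cases show how little this is likely to matter. If none of those who died would have relapsed, the 90 relapses divide equally, giving 45/177 against 45/183 and an odds ratio of about 1.05. If all 20 would have relapsed, each original group would contain 55 patients destined to relapse, leaving 42/177 against 48/183 and an odds ratio of about 0.87. A substantial distortion would need many more deaths, or deaths that selected for relapse in opposite directions in the two groups, which nothing here suggests.

Sampling variation is larger. With about 44 relapses and 133 non-relapses in one group, and 46 and 137 in the other, the standard error of the log odds ratio is roughly 0.24. MRI will pass the P < 0.20 screen by chance about one time in five, when its odds ratio falls below roughly 0.73 or above 1.37. An estimate that reaches the final model will therefore tend to look more impressive than it should, and bootstrapping only that model will not undo the selection. This affects which estimates get reported, without shifting the expected univariable result.

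MRI should show an odds ratio of about 1.0, with a 95% confidence interval of roughly 0.6 to 1.6, and it will most likely drop out at the univariable screen.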